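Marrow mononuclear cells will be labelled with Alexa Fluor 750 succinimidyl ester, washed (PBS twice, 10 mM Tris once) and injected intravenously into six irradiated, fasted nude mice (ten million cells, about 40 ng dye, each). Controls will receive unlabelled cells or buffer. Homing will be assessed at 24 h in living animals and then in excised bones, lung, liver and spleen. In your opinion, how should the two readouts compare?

Let's suppose we get the homing pattern wrong even though both control groups are clean. Those animals received no dye, so they tell us about autofluorescence but nothing about what happens to labelled light or labelled material.

We can first ask whether the signal is too weak to survive the trip through tissue. Forty nanograms is roughly 30 picomoles, so a bone holding 1% of the dose contains about 0.3 picomoles. That is modest but plausibly detectable near the surface at 750 nm, especially in hairless, fasted mice. Depth matters more. A few extra millimetres can cost severalfold in signal, so we could see a tibia or spleen while missing comparable label in the lung, and the liver can obscure its neighbours. Excision removes most of that bias, so our second readout would catch it.

The error that neither readout catches is dye that no longer belongs to living donor cells. Free dye is an unlikely culprit, because we have washed and quenched the cells, and this hydrophilic dye should largely clear through the kidneys by 24 hours. Engulfed donor cells are more plausible, since liver and spleen routinely clear damaged cells. That could account for a substantial part of the liver signal, but is much less likely to account for most of the marrow signal. Flow cytometry with an independent donor marker would settle it if we need viable counts.

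We should therefore expect broad qualitative agreement, with signal over the limb bones, spleen and liver confirmed after excision. The excised tissues should give better contrast and reveal deeper label, particularly any remaining in lung, that live imaging understates. We should use live imaging to compare the same site between animals and the excised tissues to compare organs, without expecting one conversion factor between them.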